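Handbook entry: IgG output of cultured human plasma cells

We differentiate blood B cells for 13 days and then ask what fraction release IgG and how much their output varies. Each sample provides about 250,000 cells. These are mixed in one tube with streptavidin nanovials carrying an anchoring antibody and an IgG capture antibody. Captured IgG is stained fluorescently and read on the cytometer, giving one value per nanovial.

1. Clear dead cells and debris on a density gradient, wash away old medium, and chill.
2. Suspend the cells in 50 µL and **add 1.4 µg of soluble anti-IgG in 5 µL, giving about 25 µg/mL, before they touch any nanovials.** This step matters most. Warm plasma cells release roughly 10,000 antibodies per second, and the trickle that persists on ice can permanently label their neighbors' nanovials. The blocker intercepts it. Use unconjugated antibody, because a biotinylated one could stick to the streptavidin.
3. Transfer the unwashed cells to 350,000 concentrated nanovials so that the blocker goes with them. Pipette through the pellet for 30 seconds on ice.
4. Add 1 mL of cold, biotin-free medium. Leave the tube still on ice for an hour while cells attach.
5. Catch the nanovials on a 20 µm strainer and rinse twice with 1 mL of cold buffer. **The blocker must be gone before warming**, or it will compete for the IgG you want to measure.
6. Invert the strainer, flush with 2 mL into a buffer-precoated tube, and spin at 300 × g for five minutes at 4 °C.
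7. Resuspend in warm medium without blocker and rotate at 10 rpm at 37 °C for **30 minutes**. Longer capture can fill the binding sites and hide differences in output, so extend it only after a time course.
8. Stain on ice for captured IgG and surface IgM and IgA. Nanovials holding IgM or IgA cells are your negatives. Compare these and the empty nanovials with nanovials that never met cells. The negatives' 90th percentile is a usable cutoff, although 10% of them will pass it.

The dose rests on limited evidence. Load your first sample with and without blocker, and check that blocking dims the negatives while sparing the bright population.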